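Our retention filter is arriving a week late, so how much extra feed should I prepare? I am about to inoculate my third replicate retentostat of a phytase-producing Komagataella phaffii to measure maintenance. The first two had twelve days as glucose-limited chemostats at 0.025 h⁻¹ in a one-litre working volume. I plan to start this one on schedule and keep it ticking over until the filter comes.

You would need 4.2 litres, but you should postpone inoculation by a week instead. Time in a slow chemostat can change how cells adapt to near-zero growth, even at steady state and over few generations. Your extra week could roughly double maintenance and lower viability and biomass yield, spoiling the replicate. Count backward from delivery, confirm steady state, and switch on day twelve again, at about seven volume changes. Evidence on the tolerable delay is thin, so compare replicated runs at both durations before ever pooling them.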